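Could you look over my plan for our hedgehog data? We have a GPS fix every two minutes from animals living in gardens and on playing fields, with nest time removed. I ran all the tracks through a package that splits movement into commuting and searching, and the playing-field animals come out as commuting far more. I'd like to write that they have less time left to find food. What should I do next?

Animals can search both tightly inside a patch and loosely around it. Given one search category, your package may call the loose kind commuting, especially penalising hedgehogs that sweep open turf.

Fit two hidden Markov models to all animals together, one with search and transit, the other with focused search, broad search and transit. Draw each night's route under both. Retain broad search only if it picks out coherent wandering and leaves commuting quick and direct. Then total both search states per hedgehog. If the habitat gap closes, your finding may concern search scale. Tracks alone cannot confirm eating.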